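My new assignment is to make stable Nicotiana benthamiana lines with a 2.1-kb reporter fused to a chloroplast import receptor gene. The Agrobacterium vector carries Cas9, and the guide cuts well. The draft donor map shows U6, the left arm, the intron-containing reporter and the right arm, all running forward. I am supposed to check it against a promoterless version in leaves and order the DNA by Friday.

If those two tied, I would be tempted to discard U6, although it might help severalfold from the other end. That would leave me with a promoterless donor that may never give a line.

I will therefore add a version to Friday's order with U6 outside the right arm, antisense to the reporter. Each whole module gets flanking guide sites. With Cas9 and guides held constant, I will run three independent infiltrations, normalize two-day signals to the promoterless donor, and regenerate from the strongest. End preference is barely explored across loci, so both placements stay in.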